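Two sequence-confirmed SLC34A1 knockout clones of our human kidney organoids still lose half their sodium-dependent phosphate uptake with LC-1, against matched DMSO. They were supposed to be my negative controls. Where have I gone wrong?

Your knockouts may well be fine. Although described as a NaPi-IIa inhibitor, LC-1 also blocks NaPi-IIb (SLC34A2) and NaPi-IIc (SLC34A3), so a true SLC34A1 null can still respond to it. I'd consider these, in order:

- Most likely it is blocking NaPi-IIc or NaPi-IIb. Together they carry a substantial share of uptake in human kidney, and may increase after knockout. Organoids may have a different mix, so check both by qPCR, along with PiT-1 and PiT-2, then knock down the leading candidate and see whether sensitivity disappears.

- It may be harming the cells or their sodium gradient. If sodium-dependent glucose or alanine uptake also falls, lower the dose or shorten the exposure.

- The edit may leave functional protein through exon skipping or a downstream start, especially if both clones share a guide. Sequence the cDNA across the neighbouring exons, and make a larger deletion if a plausibly functional transcript survives.

Start by titrating a selective NaPi-IIa inhibitor such as BAY-767 in parental and knockout organoids differentiated together, comparing absolute uptake. A component inhibited only in the parental line is your NaPi-IIa signal, and its plateau gives you a working concentration. Run LC-1 in parallel with matched DMSO. The extra uptake it removes estimates NaPi-IIb/c, and what remains is non-SLC34 transport, provided both curves plateau. If neither line responds to BAY-767, check that the parental organoids express appreciable SLC34A1, since immature proximal tubules often express little.

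If you can't get a selective inhibitor, or no dose separates the lines despite good expression and a true null, use the difference between parental and knockout uptake as your measure, normalised for proximal tubule content. Either way, report LC-1-sensitive uptake as total SLC34 activity.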